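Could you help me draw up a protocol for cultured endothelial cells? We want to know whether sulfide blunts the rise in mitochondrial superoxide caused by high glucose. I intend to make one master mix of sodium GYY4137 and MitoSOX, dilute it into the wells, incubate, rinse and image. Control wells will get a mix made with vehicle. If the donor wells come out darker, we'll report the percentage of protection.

That percentage is meaningful only if the donor leaves the dye working. GYY4137 can quench MitoSOX on C. elegans growth plates. The evidence is qualitative and comes from agar, so for your cultures it is a risk to test. The cause is unknown, but concentrated premixing is one possibility, so copy your master mix faithfully.

1. Set out replicate cell-free wells of your medium with vehicle, donor, dye plus vehicle, and dye plus donor. Use the real concentrations, order of addition and incubation time. This comparison matters most, because without cells a loss of signal cannot be protection.
2. Read the wells without rinsing. Subtract vehicle alone from dye plus vehicle, and donor alone from dye plus donor. If the dye control is barely above background, oxidize both dye groups equally and read again.
3. If the corrected signals agree, keep your protocol. Confirm any near-background cell signal by another method.
4. If the donor lowers the signal, set aside any images from cells given both together. Superoxide might really have fallen in them, but those images can't establish it.
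5. In that case, try separate staining first. Treat cells with donor or vehicle without dye, wash every well, stain in donor-free medium, then rinse and image at fixed settings.
6. Include extra vehicle wells that receive donor briefly, just before the wash. They should match the ordinary vehicle wells. If they are darker, suspect carryover.
7. Treat this revised protocol as unproven even if they match. Donor inside the cells could still interfere, and a real effect could wear off during staining. Seek agreement from an independent redox sensor that you have validated with the donor, and switch to that sensor if the staining can't be validated.

Run the cell-free wells first, and report protection only from a method that has passed its checks.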